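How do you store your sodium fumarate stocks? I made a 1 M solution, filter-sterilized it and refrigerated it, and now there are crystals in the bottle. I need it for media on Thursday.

Store it at room temperature. At 1 M, disodium fumarate is fairly close to its solubility limit and can crystallize in the fridge, so your stock is very likely fine for Thursday.

Warm the closed bottle in a 37 to 50 °C water bath and swirl until every crystal has gone, then let it cool on the bench. Don't draw from it while crystals remain, because the liquid will be below 1 M. If it stays clear and has remained sterile, there's no need to refilter. Do this today so you can see whether it holds overnight.

If crystals return, warm it again and add an equal volume of sterile water to make 0.5 M, which is also the better concentration if you prefer refrigerating stocks. You would then need 40 mL per liter for a final 20 mM.

If they won't dissolve, check the powder's label and the solution's pH. Fumaric acid and the monosodium salt are much less soluble and need bringing to about pH 7 with NaOH, followed by refiltering. Discard the bottle if it shows haze or wispy growth after warming. A replacement is quick to make: dissolve 8.0 g of anhydrous disodium fumarate in water to a final 100 mL for 0.5 M, then filter-sterilize it.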